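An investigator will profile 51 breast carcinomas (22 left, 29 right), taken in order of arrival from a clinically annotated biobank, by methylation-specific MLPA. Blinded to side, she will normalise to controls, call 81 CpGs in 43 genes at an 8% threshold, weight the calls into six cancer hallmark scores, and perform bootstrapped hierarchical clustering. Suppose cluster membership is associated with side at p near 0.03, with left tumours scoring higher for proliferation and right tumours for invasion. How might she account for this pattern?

Let's put sizes on the board. With 22 and 29 tumours, a left-right difference in a proportion has a standard error of roughly 14 percentage points. A p near 0.03 therefore implies a gap of about 30 points in cluster membership.

Could case mix supply that? Suppose receptor status shifts the chance of joining a cluster by a hefty 50 points. We would need a 60-point receptor imbalance between sides to explain the whole gap. Type, grade, stage and receptor status are distributed very similarly in left and right breast cancers, and taking cases in arrival order gives no obvious route to selection by side. A typical chance imbalance buys us only about 7 points, and such luck is already reflected in the p value. Her annotations let her check, but we shouldn't expect this to be the explanation.

Now let's look at the scores. A call saturates at 8%, so 10% and 90% methylation count alike, and six scores drawn from 43 genes are unlikely to be independent. That coarseness applies equally to both sides, so it shouldn't manufacture laterality. It does mean that proliferation and invasion may be two ends of one methylation contrast, with neither behaviour measured directly.

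We can reasonably report a tentative side-associated difference in methylation profile. She could propose that developmental left-right patterning, or differences in vascular, lymphatic or stromal surroundings, favour different epigenetic states. These data don't identify a mechanism, and chance remains a serious alternative, since moving one or two tumours could lift p above 0.05. She should test the fixed scores in an independent cohort, alongside Ki-67 and pathological invasion.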